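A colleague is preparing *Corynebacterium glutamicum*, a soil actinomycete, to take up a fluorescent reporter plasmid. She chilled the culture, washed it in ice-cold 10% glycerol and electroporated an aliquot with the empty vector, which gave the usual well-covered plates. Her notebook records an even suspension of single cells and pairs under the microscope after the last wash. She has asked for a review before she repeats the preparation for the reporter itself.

Keep the cold washes and go ahead with the reporter.

Wash temperature deserves attention when an actinomycete gathers into persistent clumps during chilled washing and then transforms poorly. Clumps probably keep DNA away from the inner cells and expose them unevenly to the pulse. For such a strain, it is sensible to try room-temperature washes and ice only the finished suspension, although the evidence for that change is limited to one strain.

Her cells were still singles and pairs after the last wash, and they took up the empty vector well. There is no clumping for warmer washes to relieve, and changing the temperature would mean revalidating a preparation that already works.

She should prepare the next batch in the same way, looking at each resuspension as she goes, and use her established pulse and recovery conditions. She should run the empty vector as a positive control, confirm that a no-DNA aliquot gives no colonies, and check several transformants by PCR. If only the reporter fails, she should examine that plasmid first.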